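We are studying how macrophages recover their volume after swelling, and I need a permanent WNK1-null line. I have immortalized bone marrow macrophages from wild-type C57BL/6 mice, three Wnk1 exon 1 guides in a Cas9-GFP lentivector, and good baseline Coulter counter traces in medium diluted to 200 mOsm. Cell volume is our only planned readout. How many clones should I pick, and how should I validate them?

The usual route is to edit your wild-type line and keep picking colonies, but that will probably give you only wild-type and heterozygous clones. Without WNK1, cells lose more chloride and potassium, which promotes NLRP3 activation, so the nulls probably die by pyroptosis. Saving slow growers would not remove that pressure.

Your readout does not require the inflammasome, so change the parent.

1. Obtain an immortalized line lacking ASC, NLRP3 or caspase-1.
2. Transduce it with your guides and sort single GFP-positive cells.
3. Pick 30–40 clones, expecting about a fifth to be null.
4. Sequence the target and blot for WNK1, using a gradient gel and overnight cold transfer for this large protein.
5. Compare nulls with control clones from the new parent. Follow propidium iodide uptake in the diluted medium, since dying cells can swell and mimic failed recovery.

The evidence for this barrier is limited, and death during cloning is inferred. You can check for the shortfall by editing your wild-type line in parallel and comparing null yields.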